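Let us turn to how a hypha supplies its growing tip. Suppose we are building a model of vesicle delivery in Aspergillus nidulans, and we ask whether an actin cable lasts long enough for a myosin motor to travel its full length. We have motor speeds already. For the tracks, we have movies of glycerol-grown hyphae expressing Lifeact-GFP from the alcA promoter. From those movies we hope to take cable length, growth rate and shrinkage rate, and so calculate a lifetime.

Lifeact stabilizes the actin it labels, and alcA on glycerol makes enough of it to matter. Cables become about three times too long and extend about six times too slowly. Divide length by speed, and your growth phase is wrong by more than tenfold. Glycerol suits GFP-tropomyosin, but that tells you nothing about a safe dose of Lifeact.

So we need new movies. Grow the cells overnight at 28°C in minimal medium containing 2% threonine and 0.01% glucose, and leave them in it for imaging. Why add an inducer when we want less protein? Because with that trace of repressor present, expression falls below what glycerol gives, yet you can still see cables.

Take frames every 100–200 ms for 30–60 s. For cables in focus, divide length change by time, separately for growth and shrinkage, and note the length before disassembly. Look for roughly 0.4–0.6 µm/s and 2–5 µm.

Support for this recipe is limited, and some stabilization may remain. Before trusting your model, check its inputs against a separate GFP-tropomyosin strain grown on glycerol.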